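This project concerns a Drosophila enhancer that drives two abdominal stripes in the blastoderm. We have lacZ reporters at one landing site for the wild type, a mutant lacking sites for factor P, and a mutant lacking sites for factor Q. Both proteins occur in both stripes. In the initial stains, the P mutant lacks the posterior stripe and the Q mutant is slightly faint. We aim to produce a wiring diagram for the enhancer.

A diagram drawn now would show two activating arrows, and both could be wrong. If P prevents Q from repressing, losing P sites erases the stripe, while losing Q sites does little. No role will be assigned until we know whether removing both restores expression.

1. We will build the double mutant at the same landing site. Depleting P is no substitute, since either explanation predicts a lost stripe.

2. All four lines will be stained in one batch and normalized to a co-stained reference. Each stripe will be scored separately. We will not scale to each embryo's maximum, which hides overall changes.

3. We will calculate D1 = Q mutant − wild type and D2 = double − P mutant.

4. If D1 is near zero or slightly negative and D2 is clearly positive, we will infer counter-repression, drawing a bar from Q to the enhancer and a bar from P onto that repression. P might also activate. If both are positive, Q will be drawn as an ordinary repressor opposing activator P. Without rescue, P remains a plausible activator, although it could counter an untested repressor. If the double cannot be obtained, both roles stay unresolved.

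5. To test directness, we will misexpress Q ventrally with all four reporters. For each embryo, we will subtract the normalized peak in unexposed cells from that in exposed cells, then compare with control embryos by a rank test, using roughly 10 to 25 per group. Repression should appear when P sites are lost and vanish in the double. Any response surviving loss of Q sites is probably indirect.

6. We will check all edits against predicted and footprinted sites, particularly if a rescued stripe is broader, which suggests damage to another repressor's site. Small decreases will carry little weight because they can depend on the fragment.

Conclusions will refer to the mutated sequences until independent evidence identifies the proteins.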